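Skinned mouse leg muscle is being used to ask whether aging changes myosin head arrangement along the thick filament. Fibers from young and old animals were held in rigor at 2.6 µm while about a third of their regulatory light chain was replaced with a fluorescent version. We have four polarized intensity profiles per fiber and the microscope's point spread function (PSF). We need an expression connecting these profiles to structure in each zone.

Light chains exchanged in rigor tend to enter outside overlap, apparently because access outweighs loosening by strain. Label density, ρ, should therefore peak in the central P-zone without any structural difference.

Imaging convolves (⊗) density with blur, so fit total intensity as PSF ⊗ ρ, with separate zonal densities. Polarization ratios cancel label amount and yield the orientation parameter P2, but blur favors brighter neighbors. Hence observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. Compare ages using fitted zonal P2. Reports of this bias conflict, so also test uniform density in both groups.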